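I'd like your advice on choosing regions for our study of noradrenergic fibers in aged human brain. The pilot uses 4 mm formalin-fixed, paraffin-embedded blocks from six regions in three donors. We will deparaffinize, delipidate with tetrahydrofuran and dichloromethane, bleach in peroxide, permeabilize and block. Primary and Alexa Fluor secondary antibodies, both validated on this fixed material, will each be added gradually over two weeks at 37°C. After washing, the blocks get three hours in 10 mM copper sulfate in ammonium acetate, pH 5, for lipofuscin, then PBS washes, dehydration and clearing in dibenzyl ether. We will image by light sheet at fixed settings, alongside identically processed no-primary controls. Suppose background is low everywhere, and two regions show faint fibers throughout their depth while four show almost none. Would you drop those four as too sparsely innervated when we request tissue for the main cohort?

Fibers running through the full depth of two regions tell you that antibodies and light can reach the middle of these blocks. Penetration could differ in more heavily myelinated tissue, but that would usually leave a stained rim, and the four regions show almost nothing anywhere. Validation on this fixed material makes wholesale loss of the epitope less likely. The peroxide and delipidation come before the antibodies, so they cannot have bleached your label.

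The copper comes afterward. It suppresses lipofuscin fluorescence, but it can also reduce the fluorescence of the dyes you want to see, and 10 mM for three hours is a substantial exposure. Findings on this loss are mixed, with some labs seeing the label largely preserved. Whether it improves detection depends on what sets your limit. Lipofuscin forms bright granules that can usually be distinguished from fibers by shape, whereas a thin axon carries little dye and has little signal to spare. The no-primary controls cannot measure that cost, since they contain no specific signal to lose. Low background everywhere, with only faint fibers even in your best regions, is just what excessive quenching would produce.

At fixed imaging settings, an equal fractional loss across all blocks need not preserve the appearance of their innervation. Thick or strongly labeled axons would remain above the detection threshold while fine ones disappeared. A region rich in fine fibers could then look empty. Real regional differences and age-related loss of noradrenergic axons are both plausible, so some of the four may truly be sparse. These images cannot tell you which, and dropping them would keep the main cohort from ever correcting the mistake.

I would keep all six on the request for now. Take adjacent tissue from the four doubtful regions and one positive region, stain it identically, and compare pieces with and without copper at the same settings, each with its no-primary control. I think signal loss is likely, though I am unsure how much of the pattern it explains. Drop a region only if it stays sparse without copper while the positive region shows clear fibers.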